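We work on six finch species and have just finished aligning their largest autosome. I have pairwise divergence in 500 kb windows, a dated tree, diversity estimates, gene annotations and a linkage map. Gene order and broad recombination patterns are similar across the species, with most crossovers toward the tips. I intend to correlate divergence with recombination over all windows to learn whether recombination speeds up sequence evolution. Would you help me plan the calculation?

That quick correlation could tell you that recombination accompanies faster substitution when the interior does the opposite. If your crossover-rich tips also diverge faster, they can outweigh a negative relationship in the middle.

Start by drawing divergence along the autosome, from shallow splits to deep ones. Trim only if the excess builds at the tips. Calculate each pair's divergence–recombination covariance with all windows and again with the outer quarters removed, shifting the cuts to test stability. Regress each set on split time. Half the slope estimates how substitution rate covaries with recombination, whereas correlation is distorted by the widening spread of divergence.

Interior covariances that are negative and keep dropping point to slower substitution at higher recombination. Purifying selection could do that, but so could mutation rate differences. Check exon density and GC content, and compare the drop with your diversity–recombination covariances to assess ancestral population size. Resample matching blocks across pairs, and present both fits.

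The reversal has not been found consistently, so test it on each finch chromosome you align.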